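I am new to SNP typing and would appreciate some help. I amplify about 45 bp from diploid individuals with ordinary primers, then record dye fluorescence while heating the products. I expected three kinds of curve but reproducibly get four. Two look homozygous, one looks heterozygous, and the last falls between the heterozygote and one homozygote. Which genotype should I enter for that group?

Such curves can arise when one chromosome of a heterozygote mismatches a primer and falls behind during PCR. Fewer heteroduplexes form, and the trace drifts toward the homozygote of the allele that matches perfectly. Even 5' mismatches can do this, although evidence there is sparse.

Enter nothing yet, since the closest curve may mislead you. With primers outside your amplicon, sequence some 500 bp from one intermediate sample, one standard heterozygote and one homozygote. Inspect both primer sites from end to end. If either varies, switch to a new assay and validate it.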